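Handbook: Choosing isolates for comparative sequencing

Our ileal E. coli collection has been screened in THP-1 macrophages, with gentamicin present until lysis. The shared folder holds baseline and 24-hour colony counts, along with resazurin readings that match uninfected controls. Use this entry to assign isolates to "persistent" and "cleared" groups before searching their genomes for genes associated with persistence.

1. Postpone grouping. Bacteria exiting alive die in gentamicin, mimicking clearance despite normal resazurin readings.
2. Repeat the infection, washing twice and withdrawing antibiotic two hours before harvest, so departing bacteria survive.
3. Plate the whole supernatant (S) and lysate (L), because S/(S+L) measures release.
4. Take timed colony counts of each isolate's macrophage-free supernatant, since optical density can miss early divisions. Shorten the window if counts rise within it.
5. Label low-count isolates "cleared" only when release is also low. Otherwise, your gene associations could reflect exit.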